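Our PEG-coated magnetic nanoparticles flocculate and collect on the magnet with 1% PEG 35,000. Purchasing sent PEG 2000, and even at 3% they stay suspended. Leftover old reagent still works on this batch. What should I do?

Reorder PEG 35,000, and use the leftover for essential work meanwhile. Since the old reagent still works on this batch, your particles are fine and chain length is almost certainly the problem.

The flocculation is most likely driven by depletion, an attraction whose range is set by the size of the free polymer. PEG 2000 coils are about five times smaller, and probably no larger than your coating's chains, so they may penetrate that layer and produce little attraction beyond it. On PEG-coated particles, short chains can need tens of times the mass concentration of long ones, so tripling it falls well short. The factor depends on the particles and coating, so find it by titration.

If you can't wait, borrow PEG 20,000 and try 1, 2, 3 and 5%. PEG 8000, common in molecular biology labs, is the next choice, but it may need nearly as much as 2000, so try 5, 10, 15, 20 and 30%. Use small aliquots with your usual buffer and particle concentration, alongside 1% old reagent. Compare the supernatants after the normal magnet time, then take the lowest concentration that clears and check that the pellet redisperses in PEG-free buffer.

If 2000 is all you can get, make a 50% w/v stock and screen 10, 20, 30 and 40% final at room temperature. It may still fail, and the viscosity will slow collection, so allow extra magnet time. Centrifugation is the fallback, provided a test aliquot resuspends well.

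Mark the new order "average molecular weight 35,000, no substitutions", and save a little old stock to check the new lot against.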